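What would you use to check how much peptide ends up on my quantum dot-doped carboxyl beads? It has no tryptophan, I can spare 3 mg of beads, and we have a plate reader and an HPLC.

I'd use the HPLC to measure how much peptide disappears during coupling. The backbone absorbs at 214 nm, so you don't need tryptophan, and removing the beads avoids their scatter and fluorescence.

Split your 3 mg into two 1 mg couplings and a 1 mg control without EDC, which estimates adsorption.

- Activate with EDC/sulfo-NHS and wash before adding peptide, since peptide modified by leftover EDC would be counted as bound.
- Aim for at least 20% uptake so the difference is measurable. For micron-sized beads, try 10 nmol in 100 µL.
- Pool each supernatant with its detergent-free washes, record the volume, and spin again to protect the column.
- Run on C18 with 5 to 60% acetonitrile in 0.1% TFA, against standards of your peptide.

Take a bead-free peptide sample through the same steps in low-binding tubes and use that as your input, so losses to plastic don't inflate the result. Loading is input minus recovered peptide, divided by bead mass.

The plate reader is quicker for routine checks if the peptide has a free amine: use fluorescamine on the supernatants in amine-free buffer, after checking it against HPLC. If uptake is too small to measure, or the beads are already coupled, send 1 to 2 mg for amino acid analysis with an uncoupled bead blank.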